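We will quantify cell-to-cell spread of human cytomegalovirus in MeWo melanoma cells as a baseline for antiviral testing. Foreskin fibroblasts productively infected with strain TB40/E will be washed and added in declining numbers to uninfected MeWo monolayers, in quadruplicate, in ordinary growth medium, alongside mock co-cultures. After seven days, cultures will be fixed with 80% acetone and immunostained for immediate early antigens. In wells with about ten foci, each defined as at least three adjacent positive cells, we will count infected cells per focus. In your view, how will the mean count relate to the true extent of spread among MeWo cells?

The mean count will probably overestimate spread among MeWo cells, possibly by a large margin.

Each focus starts from a productively infected fibroblast, which can keep delivering virus for days. Washing removes only virus already released, TB40/E sheds plenty more, and ordinary medium does nothing to stop it. One donor could therefore infect a cluster of neighbours, by contact and local shedding, without any MeWo cell passing virus on. Immediate early antigens appear even in abortive infection, so all these cells would score, as would the donor. The three-cell threshold is easily met this way, and seven days allows only about one or two further rounds to dilute that contribution. Mock co-cultures cannot correct for it.

To measure spread between MeWo cells, infect them sparsely with cell-free virus, wash, and follow focus growth from single cells under neutralising antibody or an overlay. Late antigen staining would show whether infection progresses. Otherwise, report the count as combined donor transfer and onward spread, since an antiviral could shrink these foci by acting on the fibroblasts alone.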